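When you infer a cut site from the end of an adapter-trimmed read, a motif just beyond that end may reflect the adapter rather than the nuclease. Excision repair sequencing (XR-seq), which captures the fragments cut out around DNA damage, shows this warning sign. In human libraries for ultraviolet-induced cyclobutane pyrimidine dimers, reads of 20–24 nucleotides are followed in the genome by the 3′ adapter's first three bases far more often than chance, about twentyfold at 22 nucleotides. Short reads also show an excess of lesions, located by C-to-T mismatches, unusually close to their 3′ ends. Arabidopsis and yeast libraries show the same motif more weakly. Taking every read end as an incision therefore risks placing cuts too near the lesion and reporting a false sequence preference.

The likely reason is mispriming during PCR. KAPA HiFi, the protocol's polymerase, amplifies a synthetic template that lacks the 3′ adapter but carries those three bases at its 3′ end, whereas EconoTaq gives no appreciable product. In a library, those insert bases would then look like the start of the adapter and be trimmed away. Overly aggressive software trimming could leave the same signature, so changing polymerase may not solve the problem.

Either way, good alignment is no protection. A truncated read still aligns, with its 5′ end unmoved, and its missing bases lie in the adjacent reference. A length cutoff cannot cleanly separate these reads either, because they overlap genuine human fragments of about 22–30 nucleotides.

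Instead, retrieve the three reference bases beyond each read's 3′ end, respecting strand, and discard reads of any length where these match the adapter's first three bases. In human data, this substantially reduces the anomalous short reads. The cleanup is partial, as an excess of matches to the first two bases remains, so treat leftover adapter-like motifs as suspect. Keep the three-base filter, because filtering on two removes many more reads for little gain. The filter also removes chance matches, so apply the same exclusion to any background sites.

Whether the problem extends to other adapters or lesions isn't established. For such libraries, split unfiltered alignments by read length and compare how often your adapter's first three bases occur immediately past the 3′ end versus several bases farther downstream. A sharp spike at the end in short reads flags the problem, while similar frequencies support using read ends as usual.

For cyclobutane pyrimidine dimer libraries made with the usual XR-seq adapter, apply the three-base filter by default before analyzing 3′ incision positions or motifs.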